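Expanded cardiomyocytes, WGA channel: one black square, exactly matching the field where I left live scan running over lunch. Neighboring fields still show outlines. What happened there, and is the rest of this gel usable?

You photobleached that field, and the rest of the gel should be fine. A sharp square matching the scan area is the signature of bleaching, whereas drying or failed staining wouldn't follow those edges. Expanded samples have little signal to spare, since 4x expansion dilutes the dye about 64-fold and the gel usually sits in water without antifade.

The square won't recover, because the dye is destroyed and the anchored label can't diffuse back in. The light also passed through the gel above and below the focal plane, so exclude that whole depth, in every channel, from intensity measurements.

Before carrying on, I'd do three things:

- Move a field or two away and compare the brightness with a distant area at identical settings. If they match, you're clear of the partly bleached margin.
- Check whether the gel dried over lunch, since that could change your expansion factor. If the edges have curled or the diameter has dropped, soak it in fresh water for 20 to 30 minutes and measure it again before taking cell sizes or T-tubule spacing.
- Save the stage position or a quick overview, so nobody later mistakes the dim border for lost T-tubules.

If that field held an irreplaceable cell, you can try restaining with WGA at 5 to 10 µg/mL in PBS overnight, then washing and expanding again in water. This has a better chance after SDS denaturation than after proteinase K, which removes much of the glycoprotein that WGA binds. A restained gel can serve for outlines, but its intensities won't be comparable with your others. Otherwise, just pick new cells.

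For the remaining fields, find your cells at low laser power with a fast, coarse scan, ideally in a channel you don't need to quantify. Setting up a short, finite time series instead of live mode means the laser stops by itself if you're called away.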